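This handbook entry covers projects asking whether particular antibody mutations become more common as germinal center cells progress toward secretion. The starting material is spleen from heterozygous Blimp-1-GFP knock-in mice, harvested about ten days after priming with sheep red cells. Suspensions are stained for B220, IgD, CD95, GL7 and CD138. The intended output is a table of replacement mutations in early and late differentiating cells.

Choose cells by GL7 and GFP brightness jointly, and include the bright cells that have little or no GL7. The marker appears to fade during differentiation, so a GL7-high sort would deplete the late column of your table.

1. Make a B220-positive, IgD-low, CD95-positive parent gate with GL7 unrestricted. Omit light and dark zone gates, since reporter cells can occupy either or neither.
2. Display GL7 versus GFP. Wild-type germinal center cells define the detection threshold. Divide the 1.5 to 2 logs above it into dim and bright, guided by CD138, which mainly marks bright cells.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells separately. Each is mutated about as heavily as ordinary germinal center cells.
4. Exclude GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells. Both are largely unmutated now and would dilute your mutation frequencies. Never exclude on CD138 alone, because late germinal center cells express it.
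5. Index-sort straight into PCR plates, since bright cells grow poorly on feeders. Recorded B220, CD95 and CD138 values help resolve the plasma cell border.
6. Sequence a few cells from every fraction, rejected ones included, because retained cells cannot reveal omissions. Add follicular B cells for background error and GFP-negative germinal center cells as a mutated reference.
7. Use in-frame sequences without premature stops and bases of quality 30 or higher, to limit artifacts. Mutation load is 100 × germline mismatches ÷ bases assessed. Retain fractions where most cells exceed background, then tabulate replacements by fraction.

These gates rest on limited evidence, weakest for the GL7-negative dim fraction. Mutation suggests germinal center origin but proves neither origin nor specificity. Repeat steps 6 and 7 for other reporters, tissues or antigens, and especially for later or recall responses, when conventional plasma cells may be well mutated.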